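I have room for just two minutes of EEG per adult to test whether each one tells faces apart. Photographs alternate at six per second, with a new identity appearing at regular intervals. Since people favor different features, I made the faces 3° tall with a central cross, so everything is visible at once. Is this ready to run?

Enlarge the faces to about 6.7°, beyond which detection barely improves. At 3°, the identity signal is so weak that central fixation will miss roughly half your adults. Gaze may still matter, too: only around one in seven would pass at all of five fixation spots.

Place the cross just under the nasion, where nose meets forehead, and expect to detect about 85% of people. Evidence favoring that exact spot is thin, so retest anyone who fails while they fixate an eye or the mouth before calling them a poor discriminator.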